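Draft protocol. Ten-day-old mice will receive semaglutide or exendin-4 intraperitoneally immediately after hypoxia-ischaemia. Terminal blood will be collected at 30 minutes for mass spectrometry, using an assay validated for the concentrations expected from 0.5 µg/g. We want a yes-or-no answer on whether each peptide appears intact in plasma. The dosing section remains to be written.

Comments. Confusion with the pups' own GLP-1 is no concern, because the peptides differ in mass.

The natural choice is a common dose, and imposing one on dissimilar drugs can undersell the less well tolerated. Indeed, 0.5 µg/g semaglutide can make injured pups hypoglycaemic and increase deaths where exendin-4 does not. That probably hides neuroprotection, so efficacy work needs glucose monitoring and a lower, glucose-supported dose.

To mislead, though, the side effect must be able to change the endpoint. Glucose may well be falling at collection, but that cannot create or erase a circulating peptide, and neither injury nor later survival is being judged. Matched dosing will do.

1. Inject either drug at 0.5 µg/g, or vehicle.
2. Collect blood at 30 minutes and separate plasma cold.
3. Report each intact peptide as detected or undetected against vehicle blanks.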